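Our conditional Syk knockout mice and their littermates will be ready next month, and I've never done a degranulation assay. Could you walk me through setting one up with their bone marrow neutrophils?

Use an integrin or Fc receptor stimulus, since both need Syk, whereas fMLP responses are largely spared.

Flush femurs and tibias with calcium-free HBSS and isolate by negative selection (62% Percoll is cheaper but less pure). Expect roughly five million neutrophils per mouse. Check Ly6G purity and save cells for a Syk blot.

Plate 100,000 per well in triplicate, in HBSS with calcium and magnesium, on fibrinogen (coated at 150 µg/mL) with TNF (20 ng/mL), or on immobilised immune complexes to test Fc receptors. Include unstimulated wells, 100 nM PMA as a Syk-independent control, and Triton lysates.

After 60 minutes at 37°C, spin and measure supernatant lactoferrin by ELISA as a percentage of total. Compare about five sex-matched littermate pairs, each side by side, and practise on spare wild types now to settle ELISA dilutions.

If you add surface CD63 for primary granules, use each mouse's own unstimulated baseline, since Syk loss can lower it. Confirm with supernatant MPO, because CD63 also travels on other vesicles.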